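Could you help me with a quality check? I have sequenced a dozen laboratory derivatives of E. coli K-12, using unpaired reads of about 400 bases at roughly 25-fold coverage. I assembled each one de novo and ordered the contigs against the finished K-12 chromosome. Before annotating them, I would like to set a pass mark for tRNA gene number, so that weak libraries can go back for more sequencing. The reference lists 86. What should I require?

A pass mark near 86 would reject your good assemblies. Expect about 46, and provisionally accept 39–53. Repeats longer than a read break contigs, so tandem tRNA arrays tend to vanish whole, along with most tRNAs in rRNA operons. Subtracting only duplicate copies therefore still leaves the target too high. This window is unvalidated, so recentre it on the median of trusted assemblies from your own pipeline. Align outliers to the reference and investigate isolated tRNAs missing from unique sequence. Do not order more of the same reads, because extra coverage will not restore these genes.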